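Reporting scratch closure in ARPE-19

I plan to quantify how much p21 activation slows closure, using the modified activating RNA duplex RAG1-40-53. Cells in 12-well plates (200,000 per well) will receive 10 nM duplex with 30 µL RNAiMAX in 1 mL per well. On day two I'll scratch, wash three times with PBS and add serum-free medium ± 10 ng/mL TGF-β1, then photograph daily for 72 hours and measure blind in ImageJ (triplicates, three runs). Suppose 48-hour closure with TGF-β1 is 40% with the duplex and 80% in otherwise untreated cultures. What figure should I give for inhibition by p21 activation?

Your images measure how much bare plastic gets covered, which falls if cells migrate less, divide less, or are injured and detach. So consider what you would see if the duplex did nothing to p21.

The main concern is the 30 µL of RNAiMAX. A 12-well transfection normally uses roughly 2 to 4 µL, so this is about tenfold higher, with very little RNA to complex it. That much cationic lipid is likely to injure ARPE-19 cells, and three washes followed by serum-free medium would add to the losses. It could plausibly halve closure by itself. Your comparison cultures receive no lipid, so all of that damage would be credited to p21. Finding more p21 wouldn't settle it, because cell stress also induces p21.

The duplex could also have off-target effects. At 10 nM with a modified RNA, these are probably smaller than the lipid effect, but an untreated comparison can't separate them either.

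I wouldn't give any figure for inhibition by p21 activation from these data. The drop of 40 percentage points, or 50% relative inhibition, describes the whole transfection treatment and may be largely toxicity. Check whether 30 µL is a slip for 3 µL, then titrate the lipid and include lipid-only and matched, modified control duplex wells, all with TGF-β1. Confirm comparable viability and confluence at scratching, and p21 induction above the control duplex. Then report 100 × (1 − active duplex closure/control duplex closure), using reversal by p21 knockdown to establish how much depends on p21.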